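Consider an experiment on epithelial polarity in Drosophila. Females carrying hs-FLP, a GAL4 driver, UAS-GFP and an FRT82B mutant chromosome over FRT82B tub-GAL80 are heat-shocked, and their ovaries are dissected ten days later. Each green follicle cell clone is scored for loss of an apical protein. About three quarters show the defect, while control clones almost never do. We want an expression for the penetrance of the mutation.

A hurried correction borrowed from brain clones would inflate this penetrance, as we can see by tracing where labeled cells come from.

A lineage turns green either by losing GAL80 through recombination or by heritably silencing it while remaining heterozygous. If silencing contributes b clones per sample out of m after induction, the false fraction is f ≈ b/m. With normal heterozygotes, the observed defect frequency is a mixture:

observed = (1 − f) × mutant + f × control.

Rearranging gives mutant = (observed − f × control)/(1 − f).

In larval central brain neuroblasts, f can be around a fifth, so clones there need independent genotyping and a background count. These clones, however, are in the ovary, and this background has not been detected in gonads. Setting f ≈ 0 reduces the expression to mutant ≈ observed.

We therefore take GFP as the clone marker in the usual way and divide defective clones by all clones scored. Penetrance is about three quarters, reported beside the control frequency with an interval obtained by resampling females.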